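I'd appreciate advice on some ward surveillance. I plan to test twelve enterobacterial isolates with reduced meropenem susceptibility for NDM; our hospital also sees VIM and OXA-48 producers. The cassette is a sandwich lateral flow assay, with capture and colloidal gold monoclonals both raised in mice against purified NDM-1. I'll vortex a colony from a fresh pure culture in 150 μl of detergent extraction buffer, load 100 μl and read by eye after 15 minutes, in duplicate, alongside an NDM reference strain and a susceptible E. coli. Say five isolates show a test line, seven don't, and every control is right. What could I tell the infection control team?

You could tell them that five of the twelve isolates produce NDM carbapenemase and that NDM was not detected in the other seven. They can act on the five straight away under your policy for carbapenemase producers, including isolation, contact precautions and contact screening.

Since your hospital also sees VIM and OXA-48, it is natural to ask whether either could have produced those lines. OXA-48 is a serine enzyme structurally unrelated to NDM. VIM is a fellow metallo-β-lactamase with a similar fold, but it shares only roughly a third of its amino acid sequence with NDM, and the exposed surfaces that antibodies recognize differ considerably. IMP is similarly distant. A false line would require the same foreign protein to be bound by both the capture monoclonal and the gold-labelled monoclonal, each raised against NDM-1. That is very unlikely at this degree of divergence, so cross-reaction is no reason to hold back or soften the report.

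The negatives are also credible. A fresh pure colony supplies abundant antigen, and common NDM variants differ from NDM-1 by only a few residues, so they are generally recognized. Your reference strain and susceptible E. coli show that extraction and detection worked without a background line.

Those seven still have reduced meropenem susceptibility, which could reflect VIM, OXA-48, another carbapenemase, or porin loss combined with an ESBL or AmpC. They should continue through your usual carbapenemase workup, with precautions maintained meanwhile.

A suitable message would be: "NDM was detected by lateral flow immunoassay in five of twelve isolates with reduced meropenem susceptibility, with satisfactory controls. The remaining seven were NDM-negative, and other carbapenemases have not been excluded." Attach the species, ward and sampling date for each so the team can look for links between patients.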